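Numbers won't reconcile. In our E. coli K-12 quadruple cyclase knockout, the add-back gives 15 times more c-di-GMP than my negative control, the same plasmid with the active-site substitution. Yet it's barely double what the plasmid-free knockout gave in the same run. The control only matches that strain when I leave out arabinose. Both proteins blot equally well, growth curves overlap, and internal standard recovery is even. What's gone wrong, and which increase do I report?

Report the roughly twofold increase over the plasmid-free knockout, provisionally. Your induced control sits about sevenfold below that strain, so most of the 15-fold difference comes from the control falling. The mutant protein is probably lowering the pool made by the remaining cyclases, since K-12 has twelve. Your checks argue against unequal expression, growth or analytical loss. Dead cyclases don't always do this, so confirm it against an induced empty vector.

I'd consider these causes:

1. If the protein also has a functional EAL or HD-GYP domain, disabling the cyclase leaves you overexpressing a phosphodiesterase. Check the domain annotation first. Inactivating that site too, for example by changing the EAL motif glutamate to alanine, should restore baseline.
2. If it has neither, my bet is a dominant negative effect, though the mechanism is uncertain. Cyclases work as dimers, and an abundant dead subunit may tie up remaining cyclases or their partners. It might also stimulate degradation. Lower induction should lessen either effect.
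3. Arabinose or the induced vector could lower the pool independently of your protein, particularly if the plasmid-free culture received no arabinose. An induced empty vector would then drop too.
4. An intact inhibitory site can bind c-di-GMP, although that should only lower your total if bound nucleotide is discarded with the protein. A spiked standard could miss this. Use hot solvent extraction, or mutate the site's conserved arginine in the control.

Next, run the plasmid-free knockout, empty vector, mutant and add-back, each with and without arabinose. Use at least three independent cultures harvested at the same density, and include the mutant at tenfold and hundredfold lower arabinose. If only the mutant falls, the protein is responsible. If the empty vector falls equally, induction is responsible, and the larger increase may be valid after all.

Use the induced empty vector as your final denominator, and show absolute amounts for every strain, with the mutant as a separate test of whether the rise needs catalysis. Include the wild-type parent with empty vector too, because a twofold rise may already be full complementation.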